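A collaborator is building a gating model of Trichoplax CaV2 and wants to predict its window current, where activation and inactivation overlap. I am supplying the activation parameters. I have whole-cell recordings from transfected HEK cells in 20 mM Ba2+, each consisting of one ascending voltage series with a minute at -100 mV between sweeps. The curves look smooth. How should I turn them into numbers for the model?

Ba2+ currents through Trichoplax CaV2 get smaller with each successive pulse, even after a minute at -100 mV. In an ascending series, that loss blends smoothly into the voltage dependence. Your activation midpoint is therefore probably too negative, which would distort the predicted window.

Record new families before fitting. After a short baseline at -100 mV, give every sweep a 50 ms prepulse to -200 mV, which stops the loss. Go directly into a 200 ms test step, spanning -50 to +80 mV across sweeps, and rest for 30 s at -100 mV.

These settings are empirical, so check them with repeated +10 mV steps, with and without the prepulse, while watching leak. If peaks still fall with it, look for another cause.

Once responses are steady, calculate G = I/(V - Erev), where I is peak current and Erev is the reversal potential, omitting points near reversal. Fit G/Gmax = 1/(1 + exp((Vhalf - V)/k)). Expect Vhalf around -10 mV. Label the parameters as specific to 20 mM Ba2+, since activation in Ca2+ lies roughly 15 mV more positive.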